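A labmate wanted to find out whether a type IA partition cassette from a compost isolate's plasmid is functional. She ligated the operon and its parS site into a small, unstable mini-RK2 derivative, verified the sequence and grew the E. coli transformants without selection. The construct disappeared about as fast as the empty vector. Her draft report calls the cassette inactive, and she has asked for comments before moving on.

Most people would next add terminators, but these cannot stop ParB from spreading out of parS and silencing vector genes, which may be masking partition. She should bracket the cassette with two symmetric, high-affinity lac operators, keeping all vector genes outside, and put lacIq on the backbone. The extra repressor is essential, because bound LacI forms the barrier and operators alone can leave a good cassette looking dead. She should then retest without lac inducers. This remedy has had little testing, so she should compare empty and cassette vectors, each with and without lacIq.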